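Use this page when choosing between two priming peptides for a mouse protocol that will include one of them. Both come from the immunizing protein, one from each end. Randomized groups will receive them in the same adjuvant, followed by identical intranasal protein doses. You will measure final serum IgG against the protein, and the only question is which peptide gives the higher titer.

A difference between titers shows only how two groups stand relative to each other. That matters when claiming a boost over an unrelated control peptide, since at least one lowers mouse titers itself. Such claims need an adjuvant-only group. Here you are only ranking two candidates.

1. Compare their log titers directly, because any shared baseline cancels.
2. Back-transform the difference and its confidence interval to obtain a fold ratio, describing it as a ranking.
3. Choose the higher peptide if the interval excludes one. Otherwise, record the ranking as unresolved.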